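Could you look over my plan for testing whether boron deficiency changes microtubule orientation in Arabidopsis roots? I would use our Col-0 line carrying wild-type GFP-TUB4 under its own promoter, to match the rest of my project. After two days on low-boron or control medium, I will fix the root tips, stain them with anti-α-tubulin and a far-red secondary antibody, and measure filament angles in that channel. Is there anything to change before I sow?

Your plan is fine. Wild-type GFP-TUB4 stays cytosolic in roots, so filming them through GFP would call for the T166A version. Your signal comes from an antibody in fixed tissue, which reveals the native arrays whether or not the fusion joins them. Fix and stain both groups together, include a control without primary antibody, and image the same root zone with matching far-red settings. Measure angles relative to the root axis, treating each root as one replicate. Sow the line you have and stain as planned.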